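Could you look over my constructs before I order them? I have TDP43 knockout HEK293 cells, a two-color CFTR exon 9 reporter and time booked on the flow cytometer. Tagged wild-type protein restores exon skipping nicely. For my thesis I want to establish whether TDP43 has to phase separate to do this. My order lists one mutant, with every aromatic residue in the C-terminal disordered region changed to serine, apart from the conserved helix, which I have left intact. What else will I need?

Change the main construct so that only the phenylalanines in the C-terminal disordered segments become serine. Keep the tryptophans, tyrosine and helix.

Your current design will probably splice badly for a misleading reason. Two tryptophans in the helix's disordered flank support exon skipping, although droplets can form without them. An intact helix does not make up for their loss. The phenylalanine substitution is enough to block condensation, and it leaves most splicing activity in place.

1. Tally each aromatic type outside the helix and other known binding elements. Phenylalanine goes first because it is the most abundant. Widen the substitution only if condensation persists.

2. Order a separate mutant lacking just the two flanking tryptophans. If it condenses but skips poorly, that points to a second job for those residues.

3. Image the variants at matched nuclear concentrations. If the foci are too small to score, screen versions with a fluorescent protein in place of the RNA-binding domains.

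4. Check purified full-length proteins with and without RNA, going above the physiological level of roughly 5 micromolar. A little RNA can bring back slight condensation.

5. For every cell, divide the skipping-dependent signal by the constitutive signal, then plot that ratio against tagged TDP43 abundance. Compare at equal abundance, with wild type, a disordered-domain deletion and an RNA-binding deletion to set the scale.

6. Measure endogenous targets in stable lines near normal expression, since this reporter can make a defect look worse than it is on native transcripts.

One noncondensing mutant that rescues argues against a requirement, however badly broader mutants do. Failure to rescue is ambiguous. The evidence for this design comes from exon skipping in one cell line, so verify both properties in yours. Your thesis should leave room for submicroscopic assemblies, modest efficiency effects and roles in neurons.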